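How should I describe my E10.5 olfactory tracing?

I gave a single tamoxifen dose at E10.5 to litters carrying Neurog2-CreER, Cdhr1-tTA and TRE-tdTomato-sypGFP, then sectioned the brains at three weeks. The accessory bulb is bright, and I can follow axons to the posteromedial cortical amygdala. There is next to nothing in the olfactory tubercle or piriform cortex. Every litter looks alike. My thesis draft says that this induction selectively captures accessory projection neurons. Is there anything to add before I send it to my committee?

Hold that sentence until you have shown that your reporter can display main bulb mitral axons and have repeated the induction with another reporter. TRE-tdTomato-sypGFP is bright in accessory neurons but barely labels main bulb mitral cells, so a mixed early-born population looks purely accessory. Every litter carries the same reporter and will repeat the same omission. Transgene silencing might explain it, but that is untested.

Here is the procedure, in which steps 2 and 3 matter most.

1. Cross the CreER driver to a broad, directly Cre-dependent nuclear reporter such as Tau-mGFP-nLacZ. Induce at several ages, including E10.5, and identify the recombined cells.
2. Induce your current line at E12.5, the peak of mitral tagging. If you cannot see mitral axons even then, their absence at E10.5 is uninformative.
3. Repeat E10.5 with ROSA26-TRE-mGFP, which sits at a different locus. Match drivers, dose and collection age. Expect main projections to appear alongside accessory ones.
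4. For each reporter and subtype, calculate density as labeled cells divided by layer length, and composition as subtype count divided by all labeled cells. The small accessory bulb can be densely labeled yet supply a modest share. Membrane GFP also yields fewer countable accessory and external tufted cells, probably because bright fibers conceal cell bodies.
5. Trust what the reporters agree on. Where they differ, accept axons traceable to labeled source neurons, and regard their absence in the other line as a likely detection failure. Inspect each target for local labeled neurons whose processes could fool you.

These biases are too thinly measured to supply a correction factor. Accessory neurons do come first in birth order across reporters, but that does not make your induction exclusive. Until the crosses are done, write: "With TRE-tdTomato-sypGFP, axons were detected in accessory targets after E10.5 induction. Other populations may also have been tagged."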